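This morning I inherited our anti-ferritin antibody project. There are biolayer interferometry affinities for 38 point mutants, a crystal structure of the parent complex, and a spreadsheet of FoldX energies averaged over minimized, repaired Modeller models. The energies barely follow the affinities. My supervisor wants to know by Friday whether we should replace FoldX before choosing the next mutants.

I can't answer yet, because FoldX has only ever seen Modeller's version of these mutants. All that tidying and averaging could have left the same flaws in every model. I'll feed the same crystal structure to Rosetta, make twenty models apiece for the parent and mutants, and reuse our minimization, repair and scoring. Then I'll compare how the two sets of means track RT ln Kd. The correlation might even double, though I can't count on that. Whatever I propose on Friday must specify the builder as well as the score.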